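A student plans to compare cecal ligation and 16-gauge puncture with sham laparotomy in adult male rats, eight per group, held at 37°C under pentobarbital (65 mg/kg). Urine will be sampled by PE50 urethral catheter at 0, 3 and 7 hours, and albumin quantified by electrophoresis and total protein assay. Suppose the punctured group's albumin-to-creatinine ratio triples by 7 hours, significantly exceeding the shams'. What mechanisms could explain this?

Albumin normally stays out of urine because the glomerular barrier retains nearly all of it and the proximal tubule retrieves most of what gets through. A rise within hours suggests a change at one or both steps.

Could the procedure itself be responsible? Anaesthesia alters renal perfusion, laparotomy causes inflammation, and a catheter can graze the urinary tract and add plasma protein. However, the shams undergo all three for the same time, and each rat has its own baseline sample. These effects might raise the ratio in both groups, but they do not explain the excess after ligation and puncture. That excess reflects the injured, leaking caecum and the response to it.

A 16-gauge puncture releases enough faecal material to provoke systemic inflammation within a few hours. Bacterial products activate innate immune receptors, generating TNF, IL-1 and reactive oxygen species. These promote enzymatic shedding of the endothelial glycocalyx, the negatively charged coat that helps exclude albumin from the glomerular filter. They can also disturb the podocyte cytoskeleton and slit diaphragms. Because so little albumin normally crosses, a small loss of selectivity could triple its excretion without visible structural damage.

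Inflammation and poor peritubular perfusion can also impair albumin uptake through megalin and cubilin in the proximal tubule. If filtration falls, reduced creatinine excretion may amplify the ratio. Electrophoresis helps apportion the causes, since albumin accompanied by larger proteins favours a glomerular leak, whereas a rise in small proteins favours tubular dysfunction.

The most likely explanation is therefore an early, sepsis-induced increase in glomerular permeability, driven by inflammatory injury to the glycocalyx and possibly the podocytes, with reduced tubular retrieval as a plausible contributor.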